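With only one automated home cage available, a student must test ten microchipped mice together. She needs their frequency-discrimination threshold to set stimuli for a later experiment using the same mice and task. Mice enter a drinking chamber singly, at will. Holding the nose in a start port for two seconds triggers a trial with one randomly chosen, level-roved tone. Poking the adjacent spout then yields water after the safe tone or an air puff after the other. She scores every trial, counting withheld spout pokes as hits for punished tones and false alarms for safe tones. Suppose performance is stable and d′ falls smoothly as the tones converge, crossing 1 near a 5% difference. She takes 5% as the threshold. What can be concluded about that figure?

The main concern with moving a go/no-go task into a home cage is the meaning of a withheld response. In supervised sessions, a thirsty animal is positioned and ready to work, so withholding reflects a judgement about the tone. A freely living mouse may enter a chamber merely to explore. If entry alone triggered trials, such visits would add both hits and false alarms, depress d′ and inflate the threshold. Here, however, a trial requires a two-second hold in a start port, a deliberate act that a passing mouse is unlikely to perform. It also places the head consistently in the sound field. Scoring every trial is therefore reasonable, and occasional lapses would be part of performance in the later experiment too.

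Group housing could confuse identities or allow copying, but the mice are chipped and enter singly. Because each tone is chosen at random, overhearing a cage mate's trial reveals nothing about the next. Level roving makes loudness an unreliable cue. Fear of the air puff could encourage withholding, but that raises hits and false alarms together, which d′ is designed to separate from sensitivity. Stable performance and a smooth decline also argue against a crossing produced by ongoing learning or noise.

The remaining question is how far the number must travel. It summarizes this group, whose members will differ somewhat, and another procedure might reveal finer discrimination. Those limits would matter for a claim about the sensory limit of mice, but she is choosing stimuli for the same animals doing the same task.

The figure of about 5% is thus a sound working threshold, at d′ = 1, for these mice under these conditions, and she can use it as planned.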